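# Clustering proteins with a short β-sheet tag: position and cargo matter

In cultured mammalian cells, a fluorescent protein that ends in the self-assembling tag Y15 clusters only weakly, so the usual layout of protein, linker, tag, stop can cost you the experiment. Put the tag at the N-terminus, or follow it with an HA epitope. These layouts assemble about equally well. Expect an N-terminal tag to roughly halve fluorescence anisotropy.

Why ending on the tag works poorly is unknown. HA's own sequence may matter, so use HA rather than an arbitrary tail.

Images alone can also mislead you, because the cargo's own oligomerization controls whether clusters become visible puncta. A tagged monomer clusters yet looks diffuse, with about two-thirds remaining soluble. Its tetrameric counterpart forms strong puncta and is about nine-tenths insoluble. To bring a tagged monomer into visible granules, co-express a tagged tetramer as a scaffold, and expect it to recruit somewhat under half of the monomer, with wide variation.

In transfected HEK293 cells, the position and length effects hold for superfolder GFP, whose weak dimerization may help it form puncta. The oligomerization effect holds for monomeric versus tetrameric Azami-Green, and the recruitment estimate for mCherry. Free peptide in vitro assembles without a tail or cargo. With another cargo or β-sheet tag, still start at the N-terminus, and check assembly. Only if your protein must end on the tag do you need to compare that layout with an N-terminal fusion, using anisotropy at matched expression.

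To build and assess a fusion:

1. Use start, tag, short glycine linker, protein, HA, stop. If the N-terminus must stay free, use start, protein, linker, tag, HA, stop.
2. Keep all fifteen residues. Thirteen give puncta mainly at high expression, and shorter versions stay diffuse.
3. Include untagged protein and a control whose tag has a central proline substitution to disrupt the β-strand.
4. Subtract untransfected-cell background from each polarization channel. Calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ and I⊥ are the parallel and perpendicular intensities and G corrects detector bias. Energy transfer between neighboring fluorophores lowers r.
5. Read images alongside anisotropy. Diffuse fluorescence with lowered r indicates clusters too small to resolve. Diffuse fluorescence with unchanged r suggests failed assembly, so check tag position, expression and protein integrity.
6. Confirm by pelleting lysates or co-precipitating two differently labeled fusions, remembering that small clusters can stay soluble.

The scaffold granules barely recover after photobleaching, so do not treat them as liquid condensates.

By default, put the full-length tag at the N-terminus, judge clustering by anisotropy alongside images, and use a tagged tetrameric scaffold for visible granules.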